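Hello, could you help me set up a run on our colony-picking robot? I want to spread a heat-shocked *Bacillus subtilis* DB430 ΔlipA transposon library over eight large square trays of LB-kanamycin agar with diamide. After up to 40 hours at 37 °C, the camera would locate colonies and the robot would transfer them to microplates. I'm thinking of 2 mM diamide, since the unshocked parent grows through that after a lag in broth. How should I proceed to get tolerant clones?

The camera will record a colony only where a single heat-shocked cell has multiplied on the agar, so a robot faces the same limit as someone with a toothpick. On this medium your library forms no colonies within 40 hours at 400 µM, a fifth of your proposed dose. At 2 mM you would be imaging eight empty trays.

Titrate first, in the tray format you will use. Pour fresh LB-kanamycin agar at your normal depth with 0, 100, 200 and 400 µM diamide. Spread the real heat-shocked library at the planned number of cells per unit area, and image at 16, 24 and 40 hours.

Expect single colonies near 200 µM. At 100 µM, poorly tolerant satellites come up after about 16 hours, and the robot could pick those too. If the trays go directly from crowded to empty, try a dose between them.

Reserve 2 mM for retesting all the picks in broth, where most won't outperform the parent. Pour the eight trays at the dose that gives sparse, discrete colonies.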